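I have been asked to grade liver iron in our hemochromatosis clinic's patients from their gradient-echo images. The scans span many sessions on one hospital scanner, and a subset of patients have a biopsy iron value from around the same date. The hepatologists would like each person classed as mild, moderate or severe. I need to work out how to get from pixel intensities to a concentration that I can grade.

My instinct is to divide liver by paraspinal muscle, because intensity units are arbitrary. That step can have a price, though. In minipig spin-echo imaging on at least one 1.5 T machine, it worsens the fit to biopsy at TE 12 ms, TR 300–1000 ms and iron up to 34 mg/g dry weight. I can't carry that over to people or gradient echoes, and our scanner may rescale for every patient. I need to test both measures.

I'll put 10 × 10 mm regions in clean liver and muscle on the same slice, keeping each acquisition protocol separate. For biopsied patients, I'll fit ln(iron) against liver mean and, separately, against liver/muscle. Each patient's prediction must come from a fit that excludes all of their scans. I'll compare prediction errors over the range we grade, since a good overall rank correlation could conceal lost precision.

I'll also plot both tissues by session. If they move together, or the ratio predicts no worse, I'll grade with the ratio. If scaling holds steady and liver alone predicts better, I'll grade with liver alone.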